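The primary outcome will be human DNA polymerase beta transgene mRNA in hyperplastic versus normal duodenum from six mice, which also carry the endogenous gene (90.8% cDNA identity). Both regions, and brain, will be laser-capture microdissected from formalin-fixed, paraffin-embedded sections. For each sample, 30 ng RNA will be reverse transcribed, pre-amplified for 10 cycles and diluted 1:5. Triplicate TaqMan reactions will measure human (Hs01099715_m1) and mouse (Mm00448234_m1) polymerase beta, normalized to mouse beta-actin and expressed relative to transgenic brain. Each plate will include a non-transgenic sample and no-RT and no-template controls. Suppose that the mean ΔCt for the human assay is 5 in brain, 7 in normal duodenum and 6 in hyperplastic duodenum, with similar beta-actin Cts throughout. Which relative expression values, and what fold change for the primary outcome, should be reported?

Relative expression will be reported as 1 in brain, 0.25 in normal duodenum and 0.5 in hyperplastic duodenum, making the primary outcome a twofold increase in hyperplastic over normal tissue.

These values follow from 2^−ΔΔCt, with ΔΔCt values of 0, 2 and 1. The confidence interval will come from the six within-mouse ΔCt differences.

Detection of mouse transcript by the human assay is unlikely, because 90.8% identity leaves roughly five or six mismatches across the primers and probe, usually enough to discriminate. The non-transgenic sample on every plate also tests this directly. With that sample and the other controls negative, the twofold increase represents transgene mRNA.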